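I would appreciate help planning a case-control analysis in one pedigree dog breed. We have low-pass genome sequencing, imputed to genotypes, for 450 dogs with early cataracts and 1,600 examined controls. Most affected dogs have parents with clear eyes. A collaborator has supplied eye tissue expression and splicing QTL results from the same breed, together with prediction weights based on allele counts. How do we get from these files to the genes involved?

Unaffected parents suggest recessive inheritance, so the key decision is to let recessive statistics reach the gene analysis. Matching your weights with an additive GWAS seems natural, but retains only about 2q/(1+q) of a fully recessive signal at allele frequency q. One copy can alter RNA while disease requires two, so the different codings can still identify one haplotype.

1. Fit a logistic mixed model with a genomic relationship matrix three times. Code reference homozygotes, heterozygotes and alternate homozygotes as 0/1/2, 1/0/0 and 0/0/1. Require minor allele and tested homozygote frequencies above about 0.5%.
2. At every variant, save the recessive result with the smaller P value. Reverse 1/0/0 effects so that all refer to the alternate allele.
3. Compare the scans. Where recessive peaks are stronger, use the unthresholded recessive statistics in both of the next two steps. Retain additive statistics where they fit better.
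4. Run S-PrediXcan for expression and splicing with your collaborator's weights. It calculates Z = Σ w·z·σ(variant)/σ(prediction) from weights w, GWAS z-scores and standard deviations σ. Use this summary form, because regressing disease on predicted expression would remain additive. Correct genes and intron clusters separately by Bonferroni.
5. Run coloc.abf around peaks with P < 5×10⁻⁸, specifying a case-control trait and sizing windows to your breed's linkage disequilibrium. Keep significant genes with PP.H4 above 0.8.
6. Condition on the best colocalized variant and verify that the peak vanishes. Plot the affected proportion and the molecular phenotype by genotype to confirm inheritance and direction.

Support for this approach is thin and comes from cattle. Choosing between codings inflates significance, and dosage correlations only approximate those among recessive tests, so inspect gene statistics away from peaks and never waive colocalization. Linked genes may remain inseparable, and failure in one tissue does not exclude a gene. Expect no benefit if homozygotes are scarce.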